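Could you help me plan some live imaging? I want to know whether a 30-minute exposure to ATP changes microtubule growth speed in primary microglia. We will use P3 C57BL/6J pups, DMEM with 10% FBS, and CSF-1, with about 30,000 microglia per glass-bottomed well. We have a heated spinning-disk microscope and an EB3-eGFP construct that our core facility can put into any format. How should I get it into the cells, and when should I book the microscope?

Ask the core for single-stranded AAV-DJ with your reporter under the CBh promoter, and book the microscope for two days after infection. In neonatal mouse microglia cultured with serum and CSF-1, this vector gives enough plus-tip signal for tracking by then. People often assume that microglia require mRNA or a specially evolved capsid and 5-7 days, but comets form at low expression, and that wait would outlast the culture period below.

1. Triturate the brains and culture them in your DMEM with 10% FBS for 10-14 days.

2. Collect the microglia by shaking for 60 minutes at 300 rpm. Plate them on collagen IV-coated glass in the same medium with 10 ng/mL CSF-1, and finish within four days.

3. Infect by the day after plating at an MOI of 5 × 10^4. Your 30,000 cells need 1.5 × 10^9 vector genomes per well. Expression is low and fairly even, going by bench experience rather than counts.

4. Include untreated, virus-only and 5 µg/mL LPS wells in this first run. Results with the method differ among labs, and microglia can sense viral vectors, which would muddy an ATP response.

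5. At 48 hours, compare those wells for the percentage of green cells, trackable comets, survival and expression of Nos2, Ptgs2 and Il1b. Virus alone produces no detectable increase in inflammatory markers, though that comes from limited testing that could overlook a transient response. If comets cannot be tracked or the virus-only cells are unhealthy or activated, try adjusting the dose or replacing the lot. Switch to mRNA or a specialized capsid only if the trouble continues.

6. On that same day, film vehicle-treated and ATP-treated wells after their 30-minute exposure, at one frame per second for 300 frames.

Expect dim but distinct comets, with virus-only survival and markers resembling the untreated well. Once you see that, keep the dose and two-day schedule for your remaining preparations and compare ATP with vehicle within each.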